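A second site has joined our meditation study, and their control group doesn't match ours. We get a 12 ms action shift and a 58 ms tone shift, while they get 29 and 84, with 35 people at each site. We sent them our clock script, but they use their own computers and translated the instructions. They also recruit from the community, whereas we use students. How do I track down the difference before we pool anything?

First check whether the gap exceeds sampling noise, because both sets of means are ordinary. If individual standard deviations are around 40 ms for action and 70 ms for tone, both differences are under two standard errors. Calculate the confidence intervals from your own data, then work through the following.

1. Plot individual shifts and all four raw block means, using one analysis script. A few extreme participants or different exclusion rules could explain the gap.

2. Have the instructions independently back-translated, and watch a session at each site. Wording about causing the tone, where to attend or which event to report can matter, so standardise that and the practice.

3. Check for reports of the wrong event, which shift both means inward by roughly the error rate times the delay. At 250 ms, an extra 7 to 10% of trials would cover your gap. Fit each person's untrimmed trials with false-report mixture, no-shift and causal-inference models, then compare sites with and without those best fitted by false reports.

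4. Measure press-to-tone delay and clock speed at both sites, including tone timing in baseline blocks. Constant lags largely cancel on subtraction, but lags that differ between blocks need correcting.

5. Compare ages and previous task experience. If recruitment looks responsible, test students at their site, although a small sample won't resolve a gap this size.

If the procedures check out, pool with site as a factor and examine the group by site interaction. Different control means are tolerable provided each site contributes both meditators and comparable controls. If you find a procedural difference, estimate the meditation effect within each site and combine those estimates.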